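Read hastily, blood stem cells expanding in albumin medium despite inhibitors that lower interferon signalling would tell me the signal is dispensable. Yet those inhibitors impair expansion in polyvinyl alcohol medium. Inflammatory cytokines possibly substitute in the first, though albumin might simply bind the drugs.

My other reading concerns swimming bacteria that flee a tiny acid source. They can still flee with one receptor deleted, and stop only when a second goes too. Both cases warn me that an unchanged outcome may mean something else took over.

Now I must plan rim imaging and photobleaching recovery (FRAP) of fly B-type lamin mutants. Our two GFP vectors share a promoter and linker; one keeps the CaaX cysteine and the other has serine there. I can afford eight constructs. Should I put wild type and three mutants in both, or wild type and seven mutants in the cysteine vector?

Breadth is tempting, but it gives me only the condition where a substitute is available. Assembly is my interferon signal, or my first receptor. The cysteine receives a farnesyl anchor, which can hold lamin at the envelope regardless, much as the spare receptor sustains escape. I could collect seven misleading negatives.

I'll take three mutants in both vectors, because the anchor can disguise assembly or import defects in FRAP and rim images alike. Serine alone weakens rim targeting, so each mutant gets compared with wild type in its own vector, at similar expression in one cell line. I won't record "no effect" until I've seen both comparisons.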